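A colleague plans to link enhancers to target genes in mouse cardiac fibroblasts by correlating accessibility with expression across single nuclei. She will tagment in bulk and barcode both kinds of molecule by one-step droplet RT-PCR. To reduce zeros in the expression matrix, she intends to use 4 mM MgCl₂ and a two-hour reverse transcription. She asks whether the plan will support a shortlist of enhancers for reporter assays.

Include 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked oligonucleotide complementary to the Tn5 adapter, both final in the droplet and added before encapsulation. Keep 4 mM MgCl₂, but trim reverse transcription to 90 minutes at 42°C.

Enhancer links need clean accessibility data, and her conditions gain transcripts while reducing the proportion of ATAC reads within peaks. The additives restore that proportion to around the 2 mM level at no cost in RNA, an effect established for mouse fibroblasts on one platform. She should revise the mix, review both readouts, and then rank enhancers.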